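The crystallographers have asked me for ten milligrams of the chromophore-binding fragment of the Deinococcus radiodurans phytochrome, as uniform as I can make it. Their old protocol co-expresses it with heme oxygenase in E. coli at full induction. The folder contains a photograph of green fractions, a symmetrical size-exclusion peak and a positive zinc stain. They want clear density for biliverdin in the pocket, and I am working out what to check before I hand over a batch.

Nothing in that folder tells me how many pockets are filled. A mixture of empty and loaded chains could pass all three checks, and full induction may make protein faster than biliverdin becomes available.

Because attachment is covalent, I can count the two forms by denaturing LC-MS of the intact fragment. They should lie about 583 Da apart. I will pool scans covering both, deconvolute, and calculate holo/(apo + holo), accepting similar ionization as an assumption.

My main lever is the inducer, so I will set up a second culture with ten times less. For smURFP, such a cut can lift loading from a small minority of chains to well over one per dimer. That is slim support for a phytochrome, which is why I need both cultures. I would gladly grow extra liters for better occupancy.

If empty chains remain in the weakly induced batch, I will try ten equivalents of biliverdin, repurify and remeasure. I want a smaller apo peak together with higher pigment absorbance per milligram.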